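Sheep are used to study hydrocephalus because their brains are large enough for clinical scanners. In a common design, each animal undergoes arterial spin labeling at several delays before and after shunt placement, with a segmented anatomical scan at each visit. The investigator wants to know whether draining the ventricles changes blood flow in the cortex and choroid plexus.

Shunting changes how much cerebrospinal fluid (CSF) shares a voxel with tissue, and that fluid carries long-lived labeled water. A correction using only gray and white matter assigns this label mostly to gray matter, so altered anatomy can masquerade as altered flow.

Give CSF its own regressor. Resample each visit's three fractions to the perfusion grid, making sure the plexus counts as gray matter. Fit a Buxton model with an arterial component and subtract that component. At each delay, solve the following by least squares in 5×5 neighborhoods, where p is a fraction and m a pure signal:

ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF

Obtain flow by fitting the kinetic model to mGM. Do not interpret mCSF as water exchange or secretion, since arteries crossing the fluid still contribute to it.

In humans, expect omitting CSF to add about a tenth to cortical signal and nearly a third to plexus signal. Those figures are tentative and may not transfer to sheep. Run both models and check that including CSF lowers estimates mainly along ventricles and sulci.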